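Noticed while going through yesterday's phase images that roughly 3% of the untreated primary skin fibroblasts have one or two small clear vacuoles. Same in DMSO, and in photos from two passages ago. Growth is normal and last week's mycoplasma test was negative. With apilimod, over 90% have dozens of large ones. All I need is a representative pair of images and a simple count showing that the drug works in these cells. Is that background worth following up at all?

No, it isn't worth following up. One or two small vacuoles in a few percent of primary fibroblasts is ordinary background. Yours is stable across passages and unchanged by DMSO, the cells are healthy, and the apilimod response is unmistakably different.

For the count, choose a definition that separates the two appearances, such as ten or more clear vacuoles per cell, and apply it to both conditions. Score about 100 cells each for DMSO and apilimod across several randomly chosen fields, ideally with the filenames hidden, and report the percentage positive. Yesterday's images will do if they contain enough cells. If this is for publication, show values from three independent experiments.

For the image pair, pick typical fields at similar confluence, with the same magnification and display settings, and add a scale bar. There's no need to avoid a control cell with a small vacuole. Just put the dose, treatment time and scoring threshold in the legend.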